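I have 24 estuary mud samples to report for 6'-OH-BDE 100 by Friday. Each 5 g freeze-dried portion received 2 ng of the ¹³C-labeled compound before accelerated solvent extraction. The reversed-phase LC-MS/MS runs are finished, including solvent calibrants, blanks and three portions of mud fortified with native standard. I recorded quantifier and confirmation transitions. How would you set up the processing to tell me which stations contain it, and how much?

Most people would integrate only the peak at the calibrant's retention time. Here that discards signal and can make contaminated stations look clean. Both the analyte and its label partly turn into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Your extraction promotes this, so calibrants understate it.

Overlay a fortified mud and a calibrant to find the product. Then locate the pair in every injection's labeled channel, since mud shifts retention. Accept only native peaks that coelute with a labeled partner and show the confirmation transition. Inspect the earlier position even if the parent is missing, and flag product-only detections.

For every run, calculate R = (native parent + product areas)/(labeled parent + product areas). Fit the calibrants to R = a × (native/labeled concentration ratio) + b. Your concentration is [(R − b)/a] × 2/5 ng/g.

Equal response of the two compounds is unverified. Check that the product's share agrees between channels, and report recoveries from summed areas, because results could still be nearly twofold low.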